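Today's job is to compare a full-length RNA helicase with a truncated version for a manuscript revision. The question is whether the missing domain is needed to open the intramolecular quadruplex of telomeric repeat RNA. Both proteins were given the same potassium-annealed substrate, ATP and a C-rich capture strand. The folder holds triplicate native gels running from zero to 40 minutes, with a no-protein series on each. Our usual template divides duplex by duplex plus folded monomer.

Can I trust that template? Only if intermolecular quadruplex is negligible throughout. Otherwise it can feed the duplex band, making the ratio climb without a single monomer opening. I could end up ranking the proteins on the wrong substrate.

I will look above the duplex for a slow band that exists without protein and weakens when the RNA is annealed in lithium. Folded RNA alone and a duplex marker will locate the other two. Next I will box every RNA band and divide by the lane sum, giving m for monomer, d for duplex and h for the intermolecular form.

For each protein, I want all three curves and 1 − m(t)/m(0), tested across replicates against the no-protein series. Setting the separate drops in m and h beside the rise in d will show where the product came from, although any interconversion means I see only net changes.

If neither protein lowers m, neither detectably opens this fold, and different duplex yields cannot show that the domain is needed for it. I would then check both preparations on a two-tetrad quadruplex.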